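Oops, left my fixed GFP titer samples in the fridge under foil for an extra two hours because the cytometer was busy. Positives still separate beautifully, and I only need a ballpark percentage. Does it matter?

No, two extra hours won't matter. Fixed cells kept cold and dark generally hold their GFP signal overnight and often for several days. Sitting in fixative can dim GFP a little and raise autofluorescence, but your clean separation shows that neither is affecting the count.

Resuspend them well, set the gate on your fixed untransduced control, and use the percentages as they are. For the titer, choose a dilution with roughly 2 to 20% positives, where most green cells carry a single integration.

If the queue ever pushes you to the next day, wash them into PBS and put them back in the fridge under foil.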